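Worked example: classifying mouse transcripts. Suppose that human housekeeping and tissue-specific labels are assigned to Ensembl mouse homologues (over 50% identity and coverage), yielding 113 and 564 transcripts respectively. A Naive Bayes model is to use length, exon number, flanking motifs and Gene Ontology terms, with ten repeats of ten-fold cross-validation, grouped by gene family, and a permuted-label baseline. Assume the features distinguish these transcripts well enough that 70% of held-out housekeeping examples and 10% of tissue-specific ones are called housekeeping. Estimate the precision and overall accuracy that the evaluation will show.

The expected counts follow from the class sizes and the two stated rates. Of 113 housekeeping transcripts, 70% gives about 79 correct calls and 34 misses. Of 564 tissue-specific transcripts, 10% gives about 56 false housekeeping calls and 508 correct rejections. Each repeat of cross-validation tests every transcript once, so repetition steadies these figures without changing their proportions.

One possible concern is the arbitrary 50% identity cutoff, which determines the homologues admitted. Most mouse and human orthologues are far more similar than that, typically around 85% identical in protein sequence, so modest changes should move few examples. A much stricter cutoff could preferentially remove faster-evolving tissue-specific genes and alter the class balance. Here, however, the counts and held-out rates are already specified for the chosen set, so the cutoff cannot change the calculation. Grouping by family also addresses the main route by which related sequences would inflate performance.

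Class imbalance matters more for interpretation. Housekeeping transcripts make up only 16.7% of the 677 examples, so calling everything tissue-specific would achieve 83.3% accuracy. That makes accuracy a weak summary, and explains why a false-positive rate of just 10% produces a substantial share of the positive calls. It does not erase the discrimination, since balanced accuracy is 80%, against about 50% expected with permuted labels.

The evaluation should therefore show a housekeeping precision of about 58%, from 79.1 divided by 135.5, and an overall accuracy of about 87%, from 586.7 divided by 677. Accuracy is only a little over three percentage points above the majority-class baseline, but precision is 3.5 times the chance level. Both figures describe agreement with the transferred human labels at this class ratio.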